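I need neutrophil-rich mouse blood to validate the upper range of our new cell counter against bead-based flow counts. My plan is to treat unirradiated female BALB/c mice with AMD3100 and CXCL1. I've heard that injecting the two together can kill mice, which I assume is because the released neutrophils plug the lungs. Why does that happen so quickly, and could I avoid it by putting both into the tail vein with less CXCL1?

What stands out is that your workaround still delivers both drugs at once. Given simultaneously, they do kill mice rapidly, wild-type controls among them, while mice given AMD3100 first and CXCL1 later look well.

Lung plugging is a guess, however, and I can't offer you an established mechanism in its place. The timing could account for the contrast, but so could some feature of delivery, such as the route. I therefore wouldn't count on a smaller dose in a shared syringe to protect them. The deaths occur in C57BL/6 mice with reconstituted marrow, and the picture changes from one lab to another. Your BALB/c females might fare differently on either schedule, so check before you scale up.

First, settle how high a count you need. CXCL1 by itself gives something like an eightfold rise, which may cover your range, and the two drugs in succession give almost twice as much. Intravenous KRH3955 at 2.5 mg/kg also works alone, though I have no grounds to call it safer or more potent.

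Second, if you need the pair, give 5 mg/kg AMD3100 into the peritoneum and, 20 minutes afterward, 40 µg/kg CXCL1 into the vein. Put that interval in the validation procedure so that whoever repeats it keeps the gap.

Third, try this in a handful of your females, next to vehicle and each agent alone, by those same routes. Have someone watch without a break, with approved humane endpoints in place. Measure neutrophils before dosing and at hours 1, 2 and 3, using flow counts since the new instrument is still under test.

Should the mice look ill, or the pair fail to top both single agents, change the dosing or try KRH3955 in another small group. If they remain well and the pair comes out highest, prepare your validation blood with the 20-minute gap.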